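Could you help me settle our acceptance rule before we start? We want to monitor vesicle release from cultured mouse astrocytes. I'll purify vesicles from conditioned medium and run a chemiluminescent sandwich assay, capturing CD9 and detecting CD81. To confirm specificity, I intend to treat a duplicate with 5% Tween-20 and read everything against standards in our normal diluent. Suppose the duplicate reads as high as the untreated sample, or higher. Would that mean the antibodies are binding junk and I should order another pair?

A two-marker sandwich responds to anything that carries both markers accessibly, whether or not it is a whole vesicle. Signal remaining after detergent would therefore not show that your antibodies bind junk.

With purified plasma vesicles, Tween-20 can push the reading up, possibly by making fragments that keep both markers or by exposing epitopes. Extended sonication can take it almost to background. These effects are known only from limited work on one plasma standard in a CD81/CD63 digital bead assay. For your astrocyte vesicles, the rise is a risk and sonication is a candidate, so spend a few wells testing both.

1. Make six aliquots from a single preparation, and leave one untreated.
2. Bring three to 1%, 5% and 15% Tween-20.
3. Sonicate the other two for 5 and 20 minutes, keeping them cool. Your instrument may need different times.
4. Prepare blanks and calibrators with the same final detergent as each sample. Standards in normal diluent would leave any effect of detergent on the assay itself uncorrected.
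5. Load equal amounts of starting material in replicate, subtract each condition's own blank, and compare with the untreated aliquot.
6. For every condition that lands near its blank, measure CD9 and CD81 individually. Sonication may produce pieces too small to hold both markers, but it may simply damage the epitopes, which would make the drop uninformative.
7. If an antigen is lost, or no condition clears the signal, begin by changing the sonication settings or trying a stronger detergent. Neither is guaranteed, so repeat the same checks.

If Tween-20 clears your sandwich signal and both proteins remain detectable, keep it. If the corrected reading holds steady or climbs, drop that control and use sonication, provided it passes the same test. Don't replace the antibodies on the strength of the Tween-20 result.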